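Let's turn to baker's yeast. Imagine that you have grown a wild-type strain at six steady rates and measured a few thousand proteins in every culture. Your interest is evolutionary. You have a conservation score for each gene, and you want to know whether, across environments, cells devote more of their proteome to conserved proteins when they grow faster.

Use every wild-type, steady-state yeast dataset spanning twofold or more in growth rate. With yours alone, many slopes could point the wrong way, erasing or flipping the conservation trend. Fit log copy fraction against growth rate inside each dataset. For each gene, divide each slope by its squared standard error, add them up, and divide by the summed reciprocals of those squared errors. Now repeat with random subsets of conditions, about a hundred per size. How much extra conditions help varies, so look: if the correlation with conservation is still strengthening at full size, you're probably underestimating it.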